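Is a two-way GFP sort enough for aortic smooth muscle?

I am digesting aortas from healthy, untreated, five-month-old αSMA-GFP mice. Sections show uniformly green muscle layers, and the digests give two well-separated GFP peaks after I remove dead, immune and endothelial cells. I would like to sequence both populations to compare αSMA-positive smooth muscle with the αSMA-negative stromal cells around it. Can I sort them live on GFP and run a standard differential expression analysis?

Best answer: Yes, that is a sensible design for these animals.

The time to worry about a GFP-negative comparator is when the marker is just switching on. In fibroblasts a few days after a heart infarct, for example, αSMA protein can be present well before the reporter becomes detectable. Most of the newly positive cells then fall into the negative tube, and you need to sort on the protein or use a validated later day.

Your mice are healthy, untreated adults. Their aortic smooth muscle has expressed αSMA for months, and there is no wave of newly activated cells waiting to turn green. The uniformly green muscle layers fit that picture. A delay of a few days has no bearing on this comparison, so there is no reason to risk RNA quality by fixing the cells or to move your harvest.

I would run it as follows.

1. Digest every aorta under the same conditions, and keep the suspensions cold afterward to limit further changes in expression.
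2. Process a nontransgenic aorta alongside them to establish autofluorescence, and use fluorescence-minus-one controls for the surface panel.
3. Gate on live single cells, exclude immune and endothelial cells, and draw a gate around each GFP peak.
4. Rerun a small sample of each fraction to check sort purity, and lyse the collected cells promptly.
5. Confirm identity as you would before any sequencing run. Staining an aliquot should show αSMA concentrated in the green fraction. Acta2 and Myh11 RNA should also be enriched there, while Pdgfra should be enriched in the stromal fraction.
6. Check RNA quality, prepare both libraries from each animal together, and include the animal as a pairing factor in the analysis. If you pool aortas, each independent pool counts as one replicate.

You can then interpret the results as smooth muscle versus surrounding stroma, just as you intended.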